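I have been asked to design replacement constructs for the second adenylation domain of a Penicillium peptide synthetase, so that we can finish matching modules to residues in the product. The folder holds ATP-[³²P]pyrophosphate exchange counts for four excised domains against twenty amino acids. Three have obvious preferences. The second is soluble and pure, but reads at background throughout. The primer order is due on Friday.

Most people would move the boundaries first. But exchange requires adenylation to run backwards, so this protein could be working. Before ordering primers, I'll repeat the whole panel by hydroxylamine trapping, which needs only the forward reaction. I'll incubate enzyme, amino acid, ATP and magnesium with 150 mM hydroxylamine for 16 hours, add acidic ferric chloride, spin, and read at 540 nm against no-enzyme blanks. Anything clearly above the no-amino-acid control gets an intact-mass check of carrier loading, using about two equivalents of substrate and ATP, since excess can attach several residues.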